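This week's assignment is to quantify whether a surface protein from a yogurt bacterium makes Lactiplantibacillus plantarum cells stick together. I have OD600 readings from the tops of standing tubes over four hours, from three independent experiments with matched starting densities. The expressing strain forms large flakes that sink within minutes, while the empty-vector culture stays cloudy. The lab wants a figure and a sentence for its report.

Settling curves arise as suspended cells meet, attach and form clumps that sink away from the sampling point. They can mislead when a protein holds cells together only after close packing, because both strains then stay suspended and look alike. In that case I would pellet the cells and follow their release under gentle rolling before ruling out cohesion.

Here the expressing strain already forms large, sinking flakes. Its cells attach without being forced together, so settling captures the effect and I can use the data in hand.

For each tube and time, I'll calculate percentage settled as 100 × (1 − OD at that time / starting OD). I'll plot both strains' time courses, show the individual experiments and report the four-hour difference with its confidence interval, counting each independent experiment once.

If that analysis bears out what is visible, my sentence will say that expressing the protein promoted aggregation of suspended cells under these conditions. I won't claim direct binding or a natural role, since these readings establish neither.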